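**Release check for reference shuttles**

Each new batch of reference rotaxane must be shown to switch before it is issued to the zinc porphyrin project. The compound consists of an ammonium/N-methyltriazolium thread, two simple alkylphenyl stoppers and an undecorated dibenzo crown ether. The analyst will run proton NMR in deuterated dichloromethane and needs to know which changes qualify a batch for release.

1. Read the crown's identity from the batch sheet, because it sets the methyl prediction. A crown bearing amide-linked zinc tetraphenylporphyrin gives a downfield N–CH₃ change on deprotonation. This reference has an undecorated crown and contains no porphyrin, so the ordinary criteria apply.
2. Record the protonated material. This provides starting positions for the same sample in the same solvent.
3. Add base and record again. Look for N–CH₃ to move upfield, as it does when a plain dibenzo crown settles on the triazolium.
4. Confirm the accompanying station changes, which reflect charge and hydrogen bonding. The triazolium C–H should gain about 1.5 ppm and its adjacent CH₂ about 0.7 ppm, while the CH₂ groups flanking the ammonium should lose about 1.2 ppm.
5. Reprotonate and record once more, since a useful reference must switch in both directions.
6. Release the batch if the methyl moves upfield, the station signals agree, and acid approximately restores the first spectrum.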